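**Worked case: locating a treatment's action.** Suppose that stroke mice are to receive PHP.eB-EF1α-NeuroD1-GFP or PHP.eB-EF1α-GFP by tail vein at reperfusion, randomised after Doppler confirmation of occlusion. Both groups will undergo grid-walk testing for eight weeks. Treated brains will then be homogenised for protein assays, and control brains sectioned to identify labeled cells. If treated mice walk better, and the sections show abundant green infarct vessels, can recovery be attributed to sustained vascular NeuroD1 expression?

Unequal stroke severity is the customary objection, but randomising after confirmed occlusion guards against it.

Notice instead that benefit and location would come from animals carrying different genes. Joining such observations assumes that the vehicle alone sets the pattern of expression. Yet a cargo potent enough to change an outcome may also change which cells display it, or for how long.

Here the control supplies the location, and it is a poor witness. GFP alone can mark infarct vessels for two months. By day 7, endothelium makes up about half of its labeled cells, compared with a few percent in healthy brain. With NeuroD1 aboard, the share after stroke is only about 1%, and most labeled cells are neurons. The mechanism has not been established. The investigators would thus be explaining recovery by a lasting vascular pattern that they had never seen in a treated animal, and would be unlikely to find there.

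The attribution fails because a reporter-only vector can misidentify a therapy's expressing cells despite an identical capsid and promoter. Reserve NeuroD1-treated stroke brains for sectioning at day 3, day 7 and eight weeks. Co-stain GFP and NeuroD1 with CD31, NeuN and glial markers, counting core, peri-infarct and contralateral regions separately. Dark vessels would not exclude a vascular contribution either, so sort CD31-positive cells from treated mice regardless of fluorescence, and assay them for NeuroD1 RNA and vector genomes.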